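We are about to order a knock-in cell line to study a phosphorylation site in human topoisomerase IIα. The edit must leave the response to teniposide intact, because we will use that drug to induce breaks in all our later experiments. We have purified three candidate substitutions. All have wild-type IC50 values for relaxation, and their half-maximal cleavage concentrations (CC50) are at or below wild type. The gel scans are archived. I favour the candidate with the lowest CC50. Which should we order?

Before ordering, retrieve the scans and compare how much linear plasmid each enzyme makes at saturating teniposide, above its own drug-free level. Your experiments depend on the number of breaks, which neither concentration reports. Your favourite could have a low CC50 because its response levels off at almost nothing, while the drug still inhibits relaxation normally. You would then build a resistant line and might blame its weak damage response on phosphorylation.

Use reactions with matched enzyme and DNA, and verify drug-free activity. Express linear product as a percentage of input and fit it to baseline + A × c^h / (CC50^h + c^h). Here c is drug concentration, h is the Hill slope and A is the net plateau. Divide each candidate's A by the wild-type A, carrying through the replicate error.

Choose a candidate whose ratio is near one and whose CC50 is also close to wild type. If the scans never reach saturation, treat all three as undetermined and extend the titrations. How often human variants lose their plateau is uncertain, so confirm the response against parental cells, remembering that topoisomerase IIβ can mask resistance.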